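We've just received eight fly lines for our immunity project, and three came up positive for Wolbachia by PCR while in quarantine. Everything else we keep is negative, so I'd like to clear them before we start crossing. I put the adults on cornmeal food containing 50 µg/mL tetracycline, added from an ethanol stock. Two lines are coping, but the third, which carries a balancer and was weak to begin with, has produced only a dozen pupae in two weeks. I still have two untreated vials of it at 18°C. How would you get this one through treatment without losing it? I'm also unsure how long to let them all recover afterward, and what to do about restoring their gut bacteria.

I'd expand the weak line untreated, then retry at a lower dose. Tetracycline slows development, so keep those dozen pupae too.

1. Leave one backup at 18°C and expand the other at 23 to 25°C.
2. Set up several vials at 20 to 25 µg/mL with about 20 females each, flipping every three days. Keep ethanol below 1%, protect the food from light, and make any yeast paste with tetracycline too.
3. Treat for three generations, inserting a drug-free one if numbers crash.
4. After two generations off drug, PCR about ten individual females per line, with an infected control and a host gene. Repeat before crossing, since low doses may only suppress Wolbachia.
5. To restore gut bacteria, let males from a healthy negative stock feed on fresh food for two or three days, remove them, and add the treated flies. Do this for the first two drug-free generations. Wolbachia won't transfer this way.
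6. Allow at least three drug-free generations, ideally five, before immune assays, because mitochondrial effects linger.

If the line still struggles, cross its males to virgins from a negative balancer stock and rebuild it. Wolbachia is maternally transmitted, so the offspring will be clear. This changes the genetic background, but if you plan to backcross anyway, I'd do it from the outset.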